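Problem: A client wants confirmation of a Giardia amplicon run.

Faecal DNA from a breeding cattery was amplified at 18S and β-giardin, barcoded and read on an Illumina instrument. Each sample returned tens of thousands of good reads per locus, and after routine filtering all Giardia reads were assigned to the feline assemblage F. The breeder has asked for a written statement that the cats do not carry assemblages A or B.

The usual response is to check read depth and sign the statement, but the instrument can only read what the PCR copied. Depth helps with rare templates that amplify well. It cannot be relied on to recover an assemblage that the primers disfavour, and 18S and β-giardin assays can share a weakness for B.

To resolve this, issue an interim report of "F detected, zoonotic status undetermined". Return to the original DNA, because the libraries already carry any bias. Amplify glutamate dehydrogenase from every sample, adding assemblage-specific PCRs if needed.

The evidence for this weakness is modest and comes from Sanger typing, so test your own workflow. Mix A and B DNA separately into F at decreasing proportions, and carry the mixtures through amplification, sequencing and filtering.

Accept a reproducible A or B from any one assay, provided the blanks are clean. State "none detected" only for cats successfully tested with assays that recovered both from those mixtures. Where these assays fail, the cat remains undetermined, however many F reads it has.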